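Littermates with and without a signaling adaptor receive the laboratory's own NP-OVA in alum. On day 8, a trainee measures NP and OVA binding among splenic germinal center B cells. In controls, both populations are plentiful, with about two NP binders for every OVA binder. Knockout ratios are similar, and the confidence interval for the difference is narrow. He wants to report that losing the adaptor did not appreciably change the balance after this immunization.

**1. How do such proportions arise?**

Hapten-specific and carrier-specific B cells respond to the same conjugate and compete for antigen and T cell help. Hapten density influences the balance, because more NP per molecule gives NP-specific cells greater avidity.

**2. When would similar genotypes be misleading, and does that apply here?**

At around 17 or more NP per OVA, carrier binders can become so rare that NP dominance can hardly increase. The remedy is to reduce the density and compare both populations under two conjugates with opposite dominance. These controls, however, already have one OVA binder for every two NP binders. There is ample room to move either way, so no ceiling is concealing a shift.

**3. What should the trainee report?**

He should give the ordinary reading, that the balance did not appreciably change. He should present each mouse's NP/OVA ratio and the genotype difference with its interval, together with both frequencies, their sum and germinal center size. The conclusion covers this conjugate on day 8 and does not extend to later selection.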